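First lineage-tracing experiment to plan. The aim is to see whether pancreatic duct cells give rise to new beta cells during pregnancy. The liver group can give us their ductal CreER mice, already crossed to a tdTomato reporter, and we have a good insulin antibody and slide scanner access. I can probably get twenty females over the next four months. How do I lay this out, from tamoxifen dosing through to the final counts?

Label the ducts before mating, then compare the fraction of tdTomato-positive beta cells in pregnant and virgin littermates.

1. Ask which driver it is, since Sox9, Hnf1b and Krt19 lines differ in pancreatic efficiency and off-target labelling. Pilot two females, ideally seeing over half of duct cells labelled and almost no beta cells.
2. At eight weeks, gavage tamoxifen in corn oil at 100 mg/kg daily for five days.
3. Wait four weeks, because tamoxifen lingers and impairs pregnancy. Use proven males and check plugs.
4. Allocate three females to a baseline at mating, six to pregnancy, six as matched virgins and three to oil-only pregnancy to measure leak. Spread groups across deliveries.
5. Collect at gestational day 18.5, or postpartum if persistence matters more. Weigh each pancreas, fix in cold 4% paraformaldehyde for four hours and cryosection, preserving native tdTomato.
6. Stain insulin, CK19 and nuclei on eight to ten sections at least 200 µm apart. Count about 5,000 beta cells per mouse blind, including small clusters, and confirm double positives by confocal, since scanners merge overlapping cells.
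7. Compare groups using mice as replicates, accounting for duct labelling efficiency.

A rise above baseline and virgins supports a ductal contribution. Expect little or none, as expansion comes mainly from replication, so report the upper confidence limit.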